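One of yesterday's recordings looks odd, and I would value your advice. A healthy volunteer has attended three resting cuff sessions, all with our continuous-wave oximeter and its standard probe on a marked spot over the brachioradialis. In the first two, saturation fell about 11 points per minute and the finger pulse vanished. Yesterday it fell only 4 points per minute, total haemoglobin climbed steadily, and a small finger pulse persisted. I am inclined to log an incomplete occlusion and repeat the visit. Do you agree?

I agree. A slow decline can be mistaken for cuff failure when the expected rate was taken from different equipment. Around 4 points per minute would be ordinary on some time-domain forearm systems, for instance. However, all three of your sessions used one oximeter, probe and site, so a change of instrument cannot explain this one.

You also have independent evidence. The persisting pulse shows that arterial blood was still entering the arm, and rising total haemoglobin fits continued inflow with obstructed venous drainage.

Mark yesterday's recording as an incomplete occlusion, giving the pulse as the reason. Keep the file, but exclude both its desaturation and recovery measurements. Inspect the cuff's size, position, tubing and valve, and measure the volunteer's blood pressure again so that inflation exceeds systolic pressure by your protocol's margin.

At the repeat visit, inflate rapidly and check that the finger waveform stays flat until release. Then fit the first minute as usual and compare that slope directly with the two earlier ones.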